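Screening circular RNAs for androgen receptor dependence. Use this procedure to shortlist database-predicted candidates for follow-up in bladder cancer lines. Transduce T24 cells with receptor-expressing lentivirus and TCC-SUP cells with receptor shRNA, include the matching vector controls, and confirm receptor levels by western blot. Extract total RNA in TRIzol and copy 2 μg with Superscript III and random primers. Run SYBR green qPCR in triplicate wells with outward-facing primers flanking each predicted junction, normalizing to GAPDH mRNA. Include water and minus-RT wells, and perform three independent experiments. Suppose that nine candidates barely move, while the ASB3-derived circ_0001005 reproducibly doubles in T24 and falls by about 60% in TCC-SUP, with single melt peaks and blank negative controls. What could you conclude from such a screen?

Outward-facing primers point away from each other on an ordinary linear transcript, but converge across the junction when back-splicing joins a downstream exon to an upstream one. Random priming copies circles despite their lack of a poly(A) tail. The assay therefore measures the abundance of RNA carrying each predicted junction, relative to GAPDH.

Here, circ_0001005 rises when the receptor is added and falls when it is depleted. The changes amount to about one cycle earlier and 1.3 cycles later, which three consistent experiments can resolve. A shift in GAPDH might mimic regulation, but it would move all ten candidates together, and nine stay flat. Opposite responses to opposite manipulations also argue against an shRNA off-target effect, while the melt peaks and blank controls argue against mixed products and DNA contamination.

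You can conclude that the androgen receptor positively regulates the level of the circ_0001005 junction-containing RNA in these lines, making it the clear candidate to shortlist. The other nine show no appreciable dependence under these conditions.

Follow-up should confirm the junction by Sanger sequencing and establish circularity by RNase R resistance, since template switching or trans-splicing can yield the same junction. Measuring linear ASB3 mRNA and pre-mRNA alongside it will then help distinguish increased host gene transcription from an effect specific to the circle. Whether the regulation is direct, and whether it affects tumour cell behaviour, are questions for those later experiments.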